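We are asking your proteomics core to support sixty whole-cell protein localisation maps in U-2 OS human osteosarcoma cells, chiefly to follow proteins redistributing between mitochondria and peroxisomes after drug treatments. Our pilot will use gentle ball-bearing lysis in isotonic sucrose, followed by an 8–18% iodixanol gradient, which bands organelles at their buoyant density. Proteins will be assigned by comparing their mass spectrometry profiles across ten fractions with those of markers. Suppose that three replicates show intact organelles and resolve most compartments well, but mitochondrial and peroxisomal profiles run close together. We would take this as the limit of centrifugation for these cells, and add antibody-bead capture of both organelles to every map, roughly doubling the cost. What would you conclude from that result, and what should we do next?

Three replicates with intact organelles would make the overlap believable, so the question is what it is a limit of. Damage during lysis could blur profiles by releasing peroxisomal matrix proteins, but your integrity result argues against that. Poor gradient handling should also have spoiled the other compartments. Some proteins do reside in both organelles, but they would not drag entire sets of exclusive markers together.

The gradient itself is harder to clear. From general knowledge of these media, 18% iodixanol in isotonic sucrose is only about 1.12 g/mL, so both organelles could be collecting near the dense end. Alternatively, they may have similar densities in these cells. A denser gradient might fix the first problem, but would do little for the second.

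In either case, you would have tested only buoyant density. A centrifuge also separates by sedimentation rate, which scales roughly with the square of particle radius. Mitochondria, even after fragmenting during lysis, are generally larger than peroxisomes, and a twofold difference in diameter gives about a fourfold difference in speed at equal density. Organelles that band together can therefore pellet quite differently. Their sizes will overlap, but your assignments need only reproducibly different profiles, so impure fractions are acceptable. Physical tethering could defeat this approach, although nothing in the pilot establishes that, and it would compromise bead capture too.

I would conclude that this gradient separates the pair poorly, and I am confident that it does not establish the limit of centrifugation. Results for this pair differ between labs, but I think separation by rate is more likely than not to work, which justifies a small trial before doubling the cost of sixty maps.

Keep your lysis method and run three replicates of differential centrifugation, collecting about ten fractions with closely spaced steps between roughly 1,000 and 15,000 g, followed by faster spins and the final supernatant. Judge it by whether exclusive mitochondrial and peroxisomal markers, withheld from training, are assigned correctly. If they are, use that method for the maps, and pay for antibody capture only if they remain unresolved.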